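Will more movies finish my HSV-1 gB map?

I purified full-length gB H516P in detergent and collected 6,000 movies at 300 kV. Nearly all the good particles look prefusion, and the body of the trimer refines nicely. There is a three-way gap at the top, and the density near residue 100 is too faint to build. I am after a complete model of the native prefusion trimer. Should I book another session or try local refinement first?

Closed prefusion gB needs a straight central helix, exactly as postfusion gB does, so H516P yields particles in the bent, primed state between them. Your gap and faint tethering helix fit that assignment. Look for a kink near 511 and domain II sitting almost two helical turns lower. More movies would only sharpen the open structure.

Spend the session on a revertant. Restore His516, keep residues 31–904 with a signal peptide and N-terminal tag, and extract from human suspension cells using DDM/CHS at pH 8. The native restraints are sufficient to keep all but about a fifth of the particles closed. That figure isn't widely confirmed, so run 3D subclassification and count closed, primed and postfusion particles yourself. Build from the class whose apex is sealed and whose helices form a straight bundle.

For an entirely closed sample, add only S392C/A527C, which anchors domain II in its closed position. Q532C is not an interchangeable partner. Compare the result with your wild-type map, and trust wild type around the cross-linked loop.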